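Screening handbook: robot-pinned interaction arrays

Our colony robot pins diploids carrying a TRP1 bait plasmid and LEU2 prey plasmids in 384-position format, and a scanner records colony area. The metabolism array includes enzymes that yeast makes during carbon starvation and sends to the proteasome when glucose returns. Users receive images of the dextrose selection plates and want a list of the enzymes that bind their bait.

1. Run this array with a proteasome inhibitor in the agar. Dextrose can trigger destruction of these preys, so an empty position may hide a binder. Do this before trying to block nutrient-signaling kinases, since the scanner needs growing colonies.
2. At about 55°C, bring the agar to 75 µM MG-132, 0.5% DMSO and 0.003% SDS. The detergent lets the drug enter ordinary reporter cells.
3. Pour −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade versions, because combined selection can lose weak binders. Make duplicates lacking only MG-132 to isolate its effect.
4. Pin positive and negative controls everywhere, and scan after three days at 30°C. The recipe is not established for arrays, so pilot it and reduce the dose if it stunts the controls.
5. List preys that exceed the negative control under selection but match it on −Leu/−Trp. Confirm them by dilution spotting and in vitro binding, since many proteins are stabilized.
6. Immunoblot any negative that matters. It is informative only if the prey accumulated.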